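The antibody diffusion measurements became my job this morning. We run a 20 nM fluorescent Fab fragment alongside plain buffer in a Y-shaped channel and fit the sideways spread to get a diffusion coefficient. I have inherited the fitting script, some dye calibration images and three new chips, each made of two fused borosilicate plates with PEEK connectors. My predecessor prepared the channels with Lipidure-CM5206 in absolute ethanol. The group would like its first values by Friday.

Both plates are borosilicate, which means that the floor, roof and sides of the channel are all glass. That settles the one question I had about the inherited preparation.

Had the roof been PDMS, I would not have trusted it. This phosphorylcholine polymer can give silicone almost no protection when laid down from ethanol alone. The answer in that case is 0.5 wt% in one part ethanol to nine parts chloroform by volume, apparently because chains slip into the swollen surface and are caught when it contracts.

Glass does not swell in either liquid, and there is no silicone along my flow path. Switching would bring in a toxic solvent without offering that anchoring.

So I am keeping the existing procedure. I will dissolve about 20 mg in 5 mL ethanol, fill and empty each chip, let it dry and flush it with running buffer. Then I will take my normal background images, run the Fab and fit the profiles, with the customary buffer rinse afterwards to look for lingering fluorescence. Friday seems realistic.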